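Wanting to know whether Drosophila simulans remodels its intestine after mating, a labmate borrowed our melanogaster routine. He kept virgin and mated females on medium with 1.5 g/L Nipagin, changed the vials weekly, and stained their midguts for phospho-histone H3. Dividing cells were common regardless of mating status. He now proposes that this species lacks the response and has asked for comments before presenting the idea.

A species difference is premature, because the frequent divisions in virgins need explaining first. Standard preservative does not always stop a microbial film from spreading across their food, and the likely reason is that no larvae disturb it. Gut stem cells divide in response to microbial stress, so the controls could have been lifted to the mated level. Staining more guts would leave that problem intact.

I would ask him to set up virgins under the same routine and examine the medium each day. If it becomes slimy, he should try 3 g/L Nipagin in both groups, with solvent matched, and replace vials at intervals of one or two days. This is an informal starting dose, and simulans may tolerate it differently. He needs to confirm normal survival and fecundity along with clean food.

Keeping the original routine alongside will show whether suppressing the film lowers virgin counts and uncovers a difference. His proposal becomes credible only with quiet virgin guts, verified mating, suitable sampling times and a confidence interval, calculated across vials, that rules out a meaningful increase.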